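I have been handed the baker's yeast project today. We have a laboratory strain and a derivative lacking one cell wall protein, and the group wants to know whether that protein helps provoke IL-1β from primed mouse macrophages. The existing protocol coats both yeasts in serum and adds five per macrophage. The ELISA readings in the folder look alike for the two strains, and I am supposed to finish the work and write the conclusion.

I know what was added, but what was eaten? Extra mutant inside could conceal weaker stimulation per yeast. I'll measure IL-1β and uptake for both strains, with and without serum coating, staining before and after permeabilization to distinguish internal yeast. Serum might itself dampen signaling, and external yeast might stimulate release, so counts alone won't settle this. I'll titrate the inocula and compare release at matched internal loads. A mutant deficit there would support a contribution. Until then, I can only write that equal inputs of coated yeast gave similar release.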